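What does a band of the right size prove? After DNA damage, some cells lose focal adhesion kinase and gain a smaller protein that looks like a piece cut from it. It is actually FRNK, made afresh from an internal promoter and matching the kinase's tail.

A reverse transcriptase jumping onto an acceptor template likewise gives a product of predictable length. However, jumps onto another copy of its starting template can land in the same gel region. In each case, an unexpected species borrows the expected one's identity.

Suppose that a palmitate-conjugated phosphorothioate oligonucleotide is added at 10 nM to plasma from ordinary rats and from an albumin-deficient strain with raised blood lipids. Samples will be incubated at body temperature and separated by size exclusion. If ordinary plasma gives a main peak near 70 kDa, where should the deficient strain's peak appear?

Answering "with the lipoproteins" assumes that size has identified the only carrier near 70 kDa. The peak corresponds to those bands, and another binding protein to their hidden occupants. Overlooking it would exaggerate both the shift and the carrier's size.

The peak may well stay. In albumin-knockout mice, sparse evidence places such a conjugate still at 60–80 kDa, plausibly on histidine-rich glycoprotein, which binds tightly without needing palmitate. Rats may differ, particularly with extra lipoprotein competing.

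To make a forecast, measure each rat carrier's concentration and Kd, including proteins that bind the unconjugated oligonucleotide. Divide concentration by Kd and sum these weights within each elution window. The heaviest window should hold the peak. Confirm this in whole plasma, and name the carrier only after selective depletion and add-back.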